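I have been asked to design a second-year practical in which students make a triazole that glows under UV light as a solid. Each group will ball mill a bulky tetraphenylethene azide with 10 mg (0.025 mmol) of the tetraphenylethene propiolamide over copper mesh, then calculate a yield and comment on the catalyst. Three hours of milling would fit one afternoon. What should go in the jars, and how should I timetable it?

Mesh alone for an afternoon would leave students with about a tenth of the possible product and the wrong opinion of the catalyst. Sodium ascorbate roughly triples that yield, and eight hours with it more than doubles it again. It might supply Cu(I) from surface oxides, or it might help the grinding uncover fresh metal.

I must first confirm the azide's heat and impact stability and remove any sodium azide, which forms explosive products with copper or dichloromethane. I will wash the mesh with 1 M HCl, water and acetone, dry it and cut 5 mm squares.

Each 1.5 mL steel jar gets five 3 mm balls, the alkyne, 1.5 equivalents of azide, 80 mg of mesh, 25 µL of dichloromethane and, above all, 5.0 mg of sodium ascorbate (1.0 equivalent). Six to eight hours at 30 Hz will not fit one class. I will book two sessions, one for loading and one for analysis, with eight hours of milling between them.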